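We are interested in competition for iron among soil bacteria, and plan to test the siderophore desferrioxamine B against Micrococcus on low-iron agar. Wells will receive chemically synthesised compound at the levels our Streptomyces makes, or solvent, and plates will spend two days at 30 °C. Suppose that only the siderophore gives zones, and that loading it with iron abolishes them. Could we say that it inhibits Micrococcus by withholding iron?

You would be using a treatment aimed at one activity to explain the loss of an effect. That can mislead when the treatment also shuts down other activities that rely on the same apparatus. Around a living producer, iron represses the siderophore pathway, and any other antimicrobial depending on that pathway goes with it. The siderophore may then be credited with a zone it barely contributes to.

For that to happen, something must be supplying the other compound. Your plates contain no producer, and synthetic material carries no metabolites over from a culture. The iron has no producer's pathway to switch off.

So yes, read the result in the ordinary way. Report that desferrioxamine B inhibits this indicator at those concentrations, and that loss of activity on iron loading supports sequestration.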